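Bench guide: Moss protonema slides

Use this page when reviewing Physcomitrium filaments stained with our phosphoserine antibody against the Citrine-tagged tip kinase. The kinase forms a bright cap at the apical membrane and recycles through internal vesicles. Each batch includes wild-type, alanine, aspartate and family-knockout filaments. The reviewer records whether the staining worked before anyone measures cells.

1. Do not fail a batch for unstained wild-type caps. The phosphorylated fraction may exist only briefly, inside the cell.
2. Trap that fraction with brefeldin A, provided Citrine accumulates internally. Look for matching antibody signal that identically treated alanine and knockout filaments lack.
3. Try aspartate filaments as a detection control if blots show recognition. Phosphatases cannot remove their epitope, so their caps may stain when wild-type caps do not.
4. Confirm these patterns in independent batches before requiring them, because the evidence from other antibodies is thin.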